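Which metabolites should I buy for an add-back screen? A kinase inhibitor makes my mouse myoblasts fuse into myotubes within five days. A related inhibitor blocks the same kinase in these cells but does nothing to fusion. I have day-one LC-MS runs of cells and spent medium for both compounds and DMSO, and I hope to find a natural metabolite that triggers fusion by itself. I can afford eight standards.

Most people would buy the eight biggest cellular increases, but those may be unrelated to fusion, and an exported signal can fall inside cells. Keep significant changes in both directions. Rank first those where your active inhibitor differs from both controls while the inactive one resembles DMSO. Then integrate each candidate in the raw medium files by mass and retention time, with no intensity threshold, because dilution can hide it from peak picking. Promote any that rise there, and keep undetectable ones eligible. Many decreases may just reflect consumption, so let dose testing decide.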